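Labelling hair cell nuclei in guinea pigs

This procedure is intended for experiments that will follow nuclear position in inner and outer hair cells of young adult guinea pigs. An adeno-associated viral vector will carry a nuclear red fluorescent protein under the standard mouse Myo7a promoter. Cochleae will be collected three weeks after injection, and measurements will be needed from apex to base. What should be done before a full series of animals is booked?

1. Set aside a few pilot ears. In six-day-old Myo7a::Actin-GFP mice, this promoter labels inner hair cells but misses most outer ones, including essentially all at the base. Should guinea pigs behave likewise, your series would lack those cells.
2. First test a ubiquitous promoter in the same capsid. If the outer hair cells stay dark, fix delivery, because no promoter works in cells the vector cannot reach.
3. Collect ears given your construct at the planned age and counterstain for MYO6, a hair cell marker that reveals unlabelled cells. Hold imaging settings constant so that turns are comparable.
4. Calculate the red-positive fraction separately for inner and outer hair cells in apical, middle and basal turns. Pooling conceals regional gaps.
5. If both types are dim, troubleshoot the construct and detection. If only outer cells are too dim, try Pou4f3 or Myo15 regulatory elements. These are unproven substitutes, so repeat the scoring and examine onset, expression elsewhere and hearing.
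6. Book the series with a driver that labels your targets adequately, retaining Myo7a if it passes.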